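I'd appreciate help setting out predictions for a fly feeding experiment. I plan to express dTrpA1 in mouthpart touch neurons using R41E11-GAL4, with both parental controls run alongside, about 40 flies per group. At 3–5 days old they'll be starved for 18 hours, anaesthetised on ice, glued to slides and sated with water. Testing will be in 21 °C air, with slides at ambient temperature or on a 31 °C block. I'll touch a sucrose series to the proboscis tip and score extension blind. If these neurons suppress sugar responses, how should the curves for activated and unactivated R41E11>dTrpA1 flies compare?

Let's follow the heat first, since dTrpA1 needs roughly 25 to 26 °C at the mouthparts and our air is at 21 °C. The slide will sit close to 31 °C, and a glued fly lies within a warm air layer a few millimetres thick. At about a millimetre up, we can roughly estimate 27 to 28 °C, which should suffice. Brief droplet contacts will limit cooling, and a fine thermocouple at head height can confirm the margin.

Warmth could also change proboscis extension by itself. To hide or imitate suppression, it would have to shift the curve about as much as the neurons do. Brief exposure to this mild heat should leave starved flies responsive, and both parental controls measure any shift under the same conditions, so it needn't mislead us.

If these neurons suppress sugar responses, we expect the warmed R41E11>dTrpA1 curve to lie below and to the right of the unactivated curve. The gap should be clearest at intermediate sucrose concentrations and may narrow at the highest ones. Unactivated flies should resemble the parental controls, and our evidence for suppression is a larger drop on warming than either parental line shows.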